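A cereal chemist would naturally assume that signal at the mass of a ferulate-bearing sugar means ferulate. In young wheat grain, it often doesn't. Acetylated sugars are so abundant that their minor isotope peaks, landing at virtually that mass, can swamp the real thing. Ferulate then seems more plentiful early in development than it is.

Now visit an X-ray beamline. A chemist sees a divalent lanthanide complex absorbing at nearly the trivalent energy and decides that air got in. Yet in certain complexes the extra electron is so spread out that it hardly shifts the peak. The sample may be perfectly good.

Both have asked one number to distinguish two things that share it. Keep them in mind for this experiment.

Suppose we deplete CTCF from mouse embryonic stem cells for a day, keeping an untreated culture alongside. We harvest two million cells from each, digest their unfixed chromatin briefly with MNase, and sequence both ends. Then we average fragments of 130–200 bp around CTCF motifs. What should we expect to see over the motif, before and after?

Our one number is length, and it cannot say what protected the DNA. Bound CTCF sites can release central fragments of about 122–137 bp, possibly shielded by the factor's complex. So untreated cells may already seem to have a nucleosome there. After depletion, real nucleosomes can cover the motif, and we could underestimate their arrival because one occupant has replaced another.

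Not every lab sees the same central fragments, so check the untreated sample by plotting length against position. To avoid counting factor as nucleosome, begin with 162–188 bp for the flanks. Yes, that omits the textbook 147, but light digestion leaves linker on many nucleosomes. Follow 122–137 bp separately. That class may itself contain fragile nucleosomes, so before naming it or inferring CTCF loss, do CTCF ChIP in both cultures and H3 ChIP after light and heavier digestion.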